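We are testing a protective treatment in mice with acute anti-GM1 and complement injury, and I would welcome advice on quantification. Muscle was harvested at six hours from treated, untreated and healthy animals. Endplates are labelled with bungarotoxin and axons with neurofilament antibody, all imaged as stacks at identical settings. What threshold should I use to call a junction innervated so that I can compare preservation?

Any brightness threshold risks passing injured junctions, because at this stage their neurofilament may have split into strongly stained pieces without leaving the endplate. That inflates preservation in the untreated animals and can erase the entire treatment difference. I would grade the form of each terminal instead.

First, use pilot healthy and injured samples to define three appearances: an intact branching tree, disconnected pieces, and nothing above background. Next, choose a minimum of 100 endplates from each mouse on the receptor label only. Grade them without knowing the group, checking suspected breaks slice by slice.

Your main result is the number of intact trees divided by all endplates graded, times 100. Terminals in pieces belong with the injured, however much stain they hold. Your sample size is the number of mice. Publish all three frequencies, and check that healthy tissue is almost entirely intact and that an independent blinded grader concurs.

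This pattern has not been widely tested. Should your pilot show that injury simply removes the stain, thresholding against background will serve.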